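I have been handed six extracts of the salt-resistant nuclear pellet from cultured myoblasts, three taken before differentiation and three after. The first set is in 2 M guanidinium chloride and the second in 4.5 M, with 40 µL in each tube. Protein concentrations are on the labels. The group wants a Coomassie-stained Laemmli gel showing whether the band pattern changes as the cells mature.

Guanidinium will precipitate dodecyl sulfate, so my instinct is to clean these up. That risks scarce material, though, and readable lanes are possible without it. I cannot simply load and walk away, because the salt disturbs stacking and differs between my groups.

First I will bring everything to 3 M. Each weaker tube gets 8 µL of 8 M stock, and each stronger tube gets 20 µL of water. After recalculating protein concentrations to match loads, I will mix four parts extract with one part 5× Laemmli buffer, boil, and load promptly.

The timing needs my attention. I will hold 80 V until the wells contain precipitate and the dye is inside the stacking gel, since rinsing sooner could wash my protein away. Then I will cut the power, flush the wells, replace the running buffer in the gel compartment, finish the run, and stain.

Recovery with this handling is unmeasured, so I will include a known protein mixture with and without guanidinium, several lanes apart, to reveal losses or shifts.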